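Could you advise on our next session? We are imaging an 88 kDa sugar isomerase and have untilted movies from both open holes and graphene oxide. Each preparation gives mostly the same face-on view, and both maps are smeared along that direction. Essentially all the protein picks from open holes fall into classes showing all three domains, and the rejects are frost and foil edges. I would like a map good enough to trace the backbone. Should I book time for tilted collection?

Yes, start with a short tilted trial.

I would postpone that if your protein looked truncated in open holes and whole on graphene oxide. In that situation, abundant partial molecules can mask a few intact ones in useful orientations, and removing the partial classes before finer 2D classification can reveal them. Your open-hole particles already show all three domains, however, and your rejects are not protein. There is no damaged majority to remove. Merging the preparations would mostly add more of the same view.

Collect a small set at 30–35° in open holes, without a phase plate. Choose thin ice, because tilting lengthens the beam's path through the specimen and costs signal. Use patch motion correction and estimate defocus locally, since it will vary across each image.

Then look for new 2D views with clear secondary structure. Refine the particles and compare angular coverage, directional resolution and smearing with your present map. Commit the remaining time only if the map improves. Tilting can work at 88 kDa, but results vary, and better isotropy does not guarantee a traceable backbone.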